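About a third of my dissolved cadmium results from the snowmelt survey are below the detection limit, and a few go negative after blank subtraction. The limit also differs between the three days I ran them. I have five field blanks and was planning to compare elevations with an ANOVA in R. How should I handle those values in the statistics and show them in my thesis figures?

Treat those results as left-censored and use censored regression in place of ordinary ANOVA. With a third below detection, deleting them or substituting half the limit can distort the comparison.

Give each nondetect, including the negatives, its own day's detection limit, and keep the measured values in an appendix. Check the field blanks first. If they vary more than the laboratory blanks, use 3.75 times their standard deviation (the 99% t value for five blanks) as the limit for blank-corrected results wherever it exceeds the daily one.

In R, set cd to the result for detects and the limit for nondetects. With the survival package, fit survreg(Surv(cd, detected, type = "left") ~ elevation + day, dist = "lognormal"), with day as a factor. Compare it with a model lacking elevation using anova(). If each elevation was run on a separate day, the effects cannot be separated, so rerun a mixed subset. For small groups or a poor lognormal fit, use cendiff() in NADA. If a group is almost entirely nondetects, compare detection frequencies at the highest limit with Fisher's exact test.

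Plot every sample by elevation on a log axis, with filled symbols for detects and open symbols at the limit for nondetects. Label each group with its sample size and percentage censored.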